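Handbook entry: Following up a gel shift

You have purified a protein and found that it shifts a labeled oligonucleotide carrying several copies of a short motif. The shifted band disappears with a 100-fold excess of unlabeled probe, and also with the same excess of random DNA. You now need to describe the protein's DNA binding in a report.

The usual verdict is "nonspecific," but abundant competitor makes up for weak affinity, so a strongly selective protein can give this pattern. Measure affinities before deciding.

1. Prepare each motif strand, the duplex, and scrambled controls of matching length and composition. This matters most, because the best target may be the strand you never tested.
2. Vary repeat number at constant length, because one copy may bind poorly.
3. Titrate protein over each DNA by surface plasmon resonance, using equal, low DNA densities so that surfaces are comparable. Start with a blank and twofold steps from 50 to 800 nM, then adjust to bracket each dissociation constant (Kd).
4. Fit equilibrium responses to R = Rmax × P/(Kd + P), where P is protein concentration. Report ratios of apparent Kd values, since repeats offer multiple sites.
5. Test any fusion tag alone, because it could supply the binding.

Meanwhile, report DNA binding with undetermined sequence preference. How often gels hide selectivity is unknown, and similar affinities would support nonspecific binding among these sequences.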